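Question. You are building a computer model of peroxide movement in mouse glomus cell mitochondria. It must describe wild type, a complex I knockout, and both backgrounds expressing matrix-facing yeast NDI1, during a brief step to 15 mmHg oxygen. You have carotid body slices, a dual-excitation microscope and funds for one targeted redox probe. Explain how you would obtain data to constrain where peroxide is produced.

Model answer. Two of the groups contain an enzyme that bypasses a native step. Such an enzyme can sustain the same overall response while moving the production of a messenger. The best place to observe the original system may then be a poor place to distinguish it from the modified one.

The conventional choice here would be to monitor the intermembrane space and assume that matrix production drops with oxygen. But intermembrane oxidation increases in wild type and both NDI1 groups alike. The model could fit all three well while giving the matrix response the wrong sign in two. In these cells NDI1 makes matrix reactive oxygen species rise during hypoxia, whether or not complex I remains. Accumulating reduced ubiquinone probably stalls it, causing a leak that exceeds the decline from other matrix sources.

I would therefore let the enzyme's orientation choose the probe, and buy matrix-targeted roGFP. After excluding any GFP reporter linked to the transgene, I would record each cell continuously and calculate the background-subtracted ratio R = F400/F484. The response is R in hypoxia, read before reoxygenation, minus R at baseline. Recovery, followed by oxidation with 0.1 mM hydrogen peroxide, would validate the recording. I would label production at NDI1 and outward diffusion as assumptions, and fit the matrix response separately for each genotype, expecting negative values without NDI1 and positive values with it.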